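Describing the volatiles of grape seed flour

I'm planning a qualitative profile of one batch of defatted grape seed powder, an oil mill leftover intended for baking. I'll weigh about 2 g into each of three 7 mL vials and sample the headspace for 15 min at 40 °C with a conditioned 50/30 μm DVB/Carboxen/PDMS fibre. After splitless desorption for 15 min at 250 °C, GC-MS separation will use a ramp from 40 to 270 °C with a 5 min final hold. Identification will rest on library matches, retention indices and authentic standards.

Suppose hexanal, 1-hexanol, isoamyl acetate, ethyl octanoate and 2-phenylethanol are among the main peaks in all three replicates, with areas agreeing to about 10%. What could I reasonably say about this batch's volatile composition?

Let's follow the molecules from powder to peak. Each has to leave the flour, cross the headspace and compete for the fibre. After 15 minutes at 40 °C we are unlikely to be at equilibrium, and recovery can differ between compounds by orders of magnitude. Hexanal escapes much more readily than 2-phenylethanol, for instance. That would matter greatly if we converted areas into percentage composition, but it doesn't undermine a qualitative list.

Could we have made or introduced these compounds ourselves? Residual grape seed oil is rich in linoleic acid, which yields hexanal on oxidation, but such brief, mild warming of a dry powder should add little compared with drying, pressing and storage. Fifteen minutes of desorption at 250 °C should also leave little carryover. An empty-vial blank would help us assign minor peaks, though background is an unlikely source for this whole set of major ones.

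Now we can ask whether the list suits the material. Hexanal and 1-hexanol fit the oxidative and enzymatic breakdown of lipids. Isoamyl acetate, ethyl octanoate and 2-phenylethanol are familiar yeast products, and oil mills commonly get their seeds from winery pomace. Defatting needn't remove them all, since the solids and remaining oil can retain enough for SPME to detect.

So, with spectra, retention indices and standards agreeing, we can say that these five compounds are prominent, repeatably detected constituents of this batch's headspace under the stated conditions. We can describe the profile as lipid-derived C6 compounds together with esters and an aromatic alcohol consistent with contact with fermenting grape material. The 10% agreement describes the repeatability of our measurement. Concentrations in the flour, contributions to its smell and survival through baking would each need separate measurements.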